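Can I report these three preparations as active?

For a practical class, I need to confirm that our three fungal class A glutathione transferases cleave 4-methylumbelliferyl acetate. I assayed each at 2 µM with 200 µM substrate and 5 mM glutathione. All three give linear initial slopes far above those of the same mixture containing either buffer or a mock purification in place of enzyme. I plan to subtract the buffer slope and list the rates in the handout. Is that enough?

Scoring activity only with glutathione is the standard approach, and its weakness is that it can give false negatives. Fungal class A enzymes can cleave this ester slowly without glutathione, and some become undetectable when it is added. An isoform that looked dead in your mixture would therefore need a glutathione-free assay, with its own blank, before you wrote it off.

However, all three of yours are already well above background with glutathione present. You have no negatives that could be false, so go ahead as planned.

Take each initial slope and subtract the slope of your buffer wells. Those are the right blanks because they include the cleavage caused by glutathione itself. Divide by the slope of a 4-methylumbelliferone standard curve, measured in the same buffer, to get micromolar product per minute. Your mock purification already addresses the worry about host esterase.

In the handout, give the enzyme, substrate and glutathione concentrations beside the values. Label them as rates under those conditions, since one substrate concentration does not establish kcat.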